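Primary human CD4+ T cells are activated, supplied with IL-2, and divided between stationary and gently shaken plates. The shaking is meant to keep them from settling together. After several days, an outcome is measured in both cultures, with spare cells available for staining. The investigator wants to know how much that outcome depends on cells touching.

Suppose, schematically, that log outcome = constant + a × contact + b × activation. Subtracting static from shaken gives a × Δcontact + b × Δactivation. This isolates contact only if the second term vanishes. Yet shaking can lower surface CD25 and ICAM-1 despite prior activation and IL-2, so expect Δactivation to be negative. With positive b, contact receives too much credit.

Therefore, measure log2(shaken / static intensity) for both markers in each donor's untreated cells, using identical plates. Reports conflict, which makes this check necessary. If values are negative, report a combined effect of agitation, contact and activation.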